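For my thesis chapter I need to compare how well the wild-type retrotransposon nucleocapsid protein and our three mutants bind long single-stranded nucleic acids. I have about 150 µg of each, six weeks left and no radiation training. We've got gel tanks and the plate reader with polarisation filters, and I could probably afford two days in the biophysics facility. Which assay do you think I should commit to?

I'd commit to agarose gel shifts with circular M13 ssDNA or a long transcript (more prone to aggregation), stained with SYBR Gold. They test long substrates directly and need little protein.

Titrate each protein against 50 ng nucleic acid, from one protein per 100 nucleotides to one per two. To limit aggregation, start at 1 ng/µl in 100 mM NaCl and 1 mM magnesium. Look ahead of the free band too, since mature HIV-1 nucleocapsid compacts M13 circles so they run faster. Yours may differ, but count progressive acceleration as binding, and score smears and well signal separately as aggregation. Compare midpoints of free band loss as apparent affinities, then repeat at higher salt, which often exposes differences between mutants. Include wild type and a protein-free lane on every gel.

Polarisation works poorly with long substrates, but a fluorescein-labelled 20 to 30 nucleotide oligo is a good fallback if aggregation makes the gels unreadable. I'd save the facility days until the gels raise a specific question.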